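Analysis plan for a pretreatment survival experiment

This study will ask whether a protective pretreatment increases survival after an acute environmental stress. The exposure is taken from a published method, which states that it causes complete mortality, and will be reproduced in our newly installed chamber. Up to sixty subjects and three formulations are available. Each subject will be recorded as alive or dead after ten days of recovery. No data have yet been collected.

A report of complete mortality is only as strong as the number of subjects behind it. When all n die, survival could still be as high as 1 − 0.05^(1/n) at one-sided 95% confidence, or 95% for a lone subject. Our source gives no n. Keeping a token control and attributing every survivor to pretreatment could therefore make an inert formulation look effective.

We will size the groups on the expectation that some controls survive. Each needs approximately 16p(1 − p)/d² + 2/d subjects for 80% power at two-sided 5% significance, with p the average survival rate and d the difference. To detect a gain of 40 percentage points, control rates of 10%, 30% and 50% require about 26, 30 and 26 per group. We will accordingly test one formulation, randomizing thirty subjects to it and thirty to simultaneous untreated exposure.

Protection will be claimed only if survival exceeds that of these controls by a two-sided Fisher's exact test. Counts will be reported regardless. Both groups will also receive a tissue damage score, defined before exposure, because outward recovery can conceal injury.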